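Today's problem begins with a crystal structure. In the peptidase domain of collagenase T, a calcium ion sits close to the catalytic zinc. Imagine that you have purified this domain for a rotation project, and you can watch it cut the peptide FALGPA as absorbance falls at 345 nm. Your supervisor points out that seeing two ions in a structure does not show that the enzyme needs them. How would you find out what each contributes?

You take the metals away and give them back, and your biggest decision is what you take them away with. Many of you would choose 1,10-phenanthroline, since it prefers zinc. After a night at 10 mM, however, roughly half the activity is gone and stays gone. Zinc won't restore it, calcium won't, and neither will the two together. Perhaps the reagent distorts the zinc site, though that idea is untested. EDTA leaves a protein that can reload.

First, then, set up 10 mM EDTA and a chelator-free mock overnight at 4 °C. Second, desalt into 250 mM Tricine and 400 mM NaCl at pH 8.2. Third, dilute to 0.1 mg/ml and offer each sample four treatments for 30 minutes at 4 °C: buffer only, 10 µM zinc chloride, 10 mM calcium chloride, or both salts.

Fourth, measure rates at 25 °C in those same buffers with about 10 µg/ml enzyme, adding one stripped sample assayed in 1 mM EDTA. Fifth, vary FALGPA from 0.03 to 3.5 mM and fit v = Vmax[S]/(Km + [S]), using independently repeated triplicates. Finally, divide by the mock that received both metals, because purification alone can halve activity.

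Will the stripped enzyme read zero? It won't, and you haven't failed. You are looking for a rise of around fourfold from a real baseline, and it takes both ions. Single-metal effects tend to vanish in the scatter. Your lowest rate should come when EDTA is present during turnover.

These expectations apply to the isolated domain, this peptide and overnight exposure, and results across laboratories are mixed. Test both chelators with all four treatments yourself, and keep whichever recovers closest to the supplemented mock.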